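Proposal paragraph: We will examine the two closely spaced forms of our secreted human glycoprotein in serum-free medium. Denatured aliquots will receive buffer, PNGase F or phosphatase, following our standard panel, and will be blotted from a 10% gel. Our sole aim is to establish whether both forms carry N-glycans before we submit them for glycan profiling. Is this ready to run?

Review: I paused over the use of single digests on a protein that may be modified twice, since one attachment can conceal the contribution of another. An N-glycoprotein doublet can persist through active phosphatase and through PNGase F, yet merge under the two together, perhaps because glycans hide the shift or shelter the phosphate. A claim against phosphorylation would therefore need phosphatase tested on deglycosylated material.

You, however, ask only whether each form carries N-glycans. Hidden phosphate may well be present, but a band that drops after PNGase F has lost glycans whether or not it is also phosphorylated.

Run the panel as written. Handle the aliquots identically, load the PNGase F lane beside the mock, and see whether both forms move down. If the phosphatase lane matches the mock, simply record that the glycosylated protein's mobility was unchanged.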